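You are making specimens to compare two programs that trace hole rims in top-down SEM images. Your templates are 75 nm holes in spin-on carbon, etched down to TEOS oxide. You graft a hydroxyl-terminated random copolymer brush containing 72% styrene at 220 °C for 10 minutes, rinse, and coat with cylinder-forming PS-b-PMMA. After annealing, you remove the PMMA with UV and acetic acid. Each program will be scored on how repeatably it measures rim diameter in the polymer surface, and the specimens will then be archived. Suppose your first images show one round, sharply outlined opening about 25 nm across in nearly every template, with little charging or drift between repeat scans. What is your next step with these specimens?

Nearly every 75 nm template shows one round, sharply outlined opening about 25 nm across, and repeat scans show little charging or drift. That is the expected appearance of a single PMMA domain removed from a confined polystyrene matrix. The programs need visible rims that can be imaged repeatedly, so the obvious next step is to collect the comparison images.

A top-down image cannot show whether each opening reaches the oxide. Depending on how the styrene-rich brush wets the floor and walls, there could be residual polystyrene underneath or a domain that stops partway down. That would matter for etch transfer, but these specimens will only be measured at the polymer surface and then archived. Cross-sections or a trial etch would answer a question that does not affect the score.

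If the comparison turned out to be misleading despite careful work, the likeliest cause would be that the rims changed during imaging. The electron beam can shrink polymer or deposit carbon, so a program that faithfully followed a changing diameter could appear less repeatable. The stable first scans make a large effect unlikely, although low drift does not exclude a slow change in size. Giving both programs the same images removes any difference in exposure between them, and a trend would be visible in the measurements I am already collecting.

The UV and acetic acid treatment may have widened or rounded the rims, but the score concerns repeatability and does not require the original domain diameter. The occasional empty or irregular template can be left out when sites are chosen, before either program is run. The outer template edge is far enough from a 25 nm opening that it should not confuse the tracing. None of this calls for changing the brush or remaking the specimens.

I will use the specimens as they are, acquire repeat images of many openings at fixed, low-dose settings, run both programs on the identical files, and then archive the specimens. My one check will be to look at diameter against scan number for a beam-induced trend. I am confident they are suitable for this comparison.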